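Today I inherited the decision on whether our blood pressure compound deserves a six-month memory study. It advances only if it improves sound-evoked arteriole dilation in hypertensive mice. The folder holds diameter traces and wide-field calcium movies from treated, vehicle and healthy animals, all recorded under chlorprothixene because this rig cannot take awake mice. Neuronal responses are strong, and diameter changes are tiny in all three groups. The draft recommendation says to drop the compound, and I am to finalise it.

I cannot sign this yet. Even the healthy mice hardly dilate, so the assay had little room to show either disease or rescue. Chlorprothixene can flatten arteriolar responses while leaving wide-field calcium almost untouched, which makes the strong neuronal signals false comfort. Longer sounds will not fix that.

I will request new recordings at about 1% isoflurane, identical for all groups and with chlorprothixene left out entirely. Dilation should be delayed but preserved or enhanced. Beyond about 1.5%, it reportedly weakens.

We will wait for stable baselines, match vessel width and depth, and play 2 seconds of 80 dB white noise. Anaesthetised pilots will determine trial spacing and where to look for the peak. The decision will rest on trial-averaged 100 × (peak − baseline) / baseline, read alongside resting diameter and timing.

Support for this explanation is thin and reports conflict, so I first need healthy responses clearly above silent trials, plus a pilot in hypertensive mice on the compound. Until then, my recommendation is that efficacy remains untested.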